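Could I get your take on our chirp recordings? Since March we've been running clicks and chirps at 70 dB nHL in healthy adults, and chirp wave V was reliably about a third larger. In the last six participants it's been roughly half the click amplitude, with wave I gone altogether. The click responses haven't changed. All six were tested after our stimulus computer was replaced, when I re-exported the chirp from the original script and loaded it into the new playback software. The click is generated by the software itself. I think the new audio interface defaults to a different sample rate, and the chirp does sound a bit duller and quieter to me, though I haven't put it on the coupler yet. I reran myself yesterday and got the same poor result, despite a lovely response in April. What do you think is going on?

My best bet is that the chirp is playing at the wrong sample rate, too slowly. That would stretch the sweep and lower its frequencies, explaining the dull sound and the loss of wave I, which depends on high frequencies. The click escapes because the software generates it directly, and your own retest all but rules out the participants.

Pause testing and record the chirp electrically and on the coupler, comparing duration, spectrum and level with the script's intended waveform and any old calibration. These are the possibilities, likeliest first:

1. The rates are mismatched. The chirp will be too long, with its spectrum shifted down by the same factor. A 96 kHz file played at 48 kHz doubles in length and drops an octave, whereas confusing 48 and 44.1 kHz changes it by only 9% and would hardly explain this alone. Set the script, software and interface to one rate and export again.

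2. The level or spectrum has changed. If the duration is right but the output is weak or lacks treble, look for export scaling, a separate gain for imported files, poor resampling or audio enhancements. Use ASIO or exclusive mode, turn processing off and recalibrate.

3. The file is damaged or mistimed. Check that it still sweeps from low to high and that a fade or duration limit isn't cutting off the end, where the high frequencies are. Also check that its timing against the trigger is constant, because jitter smears wave I first.

For a quick test before the coupler, export a 1 kHz tone by the same route and check its frequency with a phone app. If nothing turns up, load the original chirp file or borrow back the old computer.

Save the faulty file and settings first, and don't just turn up the volume. Once it's fixed, confirm that you match your April response. The six click datasets should be usable, but exclude or repeat their chirps.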